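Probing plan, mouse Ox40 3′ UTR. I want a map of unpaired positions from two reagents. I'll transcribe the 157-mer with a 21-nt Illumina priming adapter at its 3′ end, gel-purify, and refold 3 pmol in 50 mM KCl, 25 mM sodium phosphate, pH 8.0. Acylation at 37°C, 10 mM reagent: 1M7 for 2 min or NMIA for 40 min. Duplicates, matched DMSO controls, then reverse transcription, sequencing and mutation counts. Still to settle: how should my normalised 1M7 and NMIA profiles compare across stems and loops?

Both reagents acylate the ribose 2′-hydroxyl where the backbone is flexible, with little dependence on base identity. They differ mainly in lifetime. At 37°C and pH 8, the hydrolysis half-life is roughly 15 seconds for 1M7 and several minutes for NMIA. The 2 and 40 minute incubations therefore both run essentially to completion, and the longer one does not imply twenty times more modification. Subtracting the DMSO backgrounds and normalising should remove most of the difference in overall yield.

Could the adapter pair with the UTR? To displace an existing hairpin, those 21 nucleotides would need a substantial complementary stretch, and there is no particular reason to expect one in an unrelated sequence. Both reagents also see the same tagged RNA in the same buffer, so any adapter contact would appear in both profiles and would not change their agreement. The primer-binding region itself gives no usable reactivities and is excluded.

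Real differences can arise at nucleotides that only slowly visit a reactive conformation, which favour the longer-lived NMIA. These are usually isolated positions in structured loops or junctions, and are worth noting only where the difference exceeds the scatter between duplicates.

The two normalised profiles should be closely similar, with peaks and troughs in the same places. Stem interiors should be low with both, generally below about 0.4. Hairpin loops, bulges and linkers should be moderate to high, with many positions above about 0.85, while helix ends will often be intermediate and a few stacked loop residues will stay quiet. Individual peak heights will vary, but 1M7 and NMIA should give essentially the same map of unpaired positions.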